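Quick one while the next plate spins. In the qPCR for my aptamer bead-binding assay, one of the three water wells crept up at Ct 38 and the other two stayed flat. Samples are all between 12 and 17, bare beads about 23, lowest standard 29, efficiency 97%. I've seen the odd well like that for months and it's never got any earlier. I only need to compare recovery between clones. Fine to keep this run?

Yes, keep it. One water well at Ct 38 is nine cycles beyond your lowest standard and 15 beyond bare beads, far too little to affect your comparison between clones. An occasional late well that never gets earlier is typical of primer dimer or a stray template molecule. Note it and carry on with the next plate.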